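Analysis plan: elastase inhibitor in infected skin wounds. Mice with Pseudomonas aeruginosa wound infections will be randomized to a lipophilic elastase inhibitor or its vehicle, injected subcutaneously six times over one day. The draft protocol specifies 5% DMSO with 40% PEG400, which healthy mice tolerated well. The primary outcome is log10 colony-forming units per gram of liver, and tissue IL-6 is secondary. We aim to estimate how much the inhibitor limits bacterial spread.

Counts and cytokines respond to everything in the syringe. PEG400 inhibits P. aeruginosa at the drafted strength, and this mixture can reduce organ burden and inflammation from a remote injection site. A drug-versus-vehicle contrast would measure only the benefit left over in partly treated animals. We therefore amend the plan as follows.

1. The inhibitor will be formulated in 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin, without DMSO or PEG.
2. Growth curves will compare this vehicle with medium alone at equal nutrient levels.
3. Because animal evidence is limited and cyclodextrin may also have effects, an infected pilot will compare vehicle with equal-volume saline on the full schedule. We will proceed only if shifts in both outcomes are small relative to the anticipated drug effect. A nonsignificant difference alone will not suffice.
4. The main study will report drug minus vehicle and vehicle minus saline, each with a confidence interval.

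If the vehicle itself gives substantial protection, a null drug result will be reported as inconclusive, since no adjustment can restore a masked effect.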